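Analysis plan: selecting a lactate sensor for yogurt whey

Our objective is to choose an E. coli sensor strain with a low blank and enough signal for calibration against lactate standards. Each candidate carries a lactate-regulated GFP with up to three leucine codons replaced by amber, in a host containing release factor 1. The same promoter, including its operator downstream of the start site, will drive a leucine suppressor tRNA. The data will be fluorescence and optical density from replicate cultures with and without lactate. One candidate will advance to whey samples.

Selection will begin only after the regulated suppressor is shown to be active. Joining it directly to the operator creates a 5′ extension that can abolish its function, and we will not presume that RNase P removes it. Every amber candidate could otherwise show an excellent blank while being unable to report lactate.

1. We will preserve the operator positions and encode a hammerhead ribozyme after the transcribed one. Its 5′ arm will be complementary to the tRNA's leading bases. Cleavage will occur immediately ahead of the first mature nucleotide, and sequencing must confirm that no spacer or scar intervenes. A processable 3′ trailer and terminator will complete the unit.

2. All signals will be expressed as fluorescence divided by optical density, with reporter-free cells defining background.

3. Using one amber reporter, we will compare the ribozyme cassette, the direct fusion, a cleavage-defective ribozyme and a constitutive suppressor under both lactate conditions. Failure with the constitutive suppressor will prompt a check of the reporter. Induction with the active ribozyme, but with neither of the other regulated cassettes, will indicate rescue by cleavage. This check is required because the approach has support from only one promoter and tRNA combination, and the shortfall in host processing is unexplained. A native tRNA leader has no experimental support yet and will not be treated as equivalent.

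4. With a validated cassette, we will calculate two ratios for each candidate.

   Leak reduction = uninduced stop-free signal / uninduced candidate signal.

   Retention = induced candidate signal / induced stop-free signal.

   We will allow for losing around half the output in return for a severalfold lower blank. GFP will remain under lactate regulation throughout, since tRNA control alone can switch weakly.

5. Candidates whose blanks are indistinguishable from background will not be ranked on leak without a more sensitive assay.

6. The candidate with the fewest stops that satisfies our prespecified blank limit will proceed to calibration.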